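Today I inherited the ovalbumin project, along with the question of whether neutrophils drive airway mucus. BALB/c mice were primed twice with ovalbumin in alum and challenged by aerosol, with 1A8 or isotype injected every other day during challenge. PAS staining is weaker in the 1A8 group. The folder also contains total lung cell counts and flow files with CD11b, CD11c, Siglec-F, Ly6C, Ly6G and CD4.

The routine would be to confirm that neutrophils vanished and credit them with the mucus, but that assumes nothing else vanished. These lungs are full of eosinophils, many of which may express enough Ly6G to be depleted.

I'll regate without Ly6G, since the injected antibody blocks staining and a Ly6G-negative gate would hide the susceptible eosinophils. I want absolute numbers of Siglec-F-positive, CD11b-positive, CD11c-low, high-scatter cells, alongside neutrophils and CD4 T cells. Each percent loss is 100 × (1 − treated count / isotype count). Fresh challenged mice without 1A8 can supply cytospins and a fluorescence-minus-one check of eosinophil Ly6G.

If eosinophils held steady, a neutrophil role is supported. If they dropped, I need anti-CCR3 against its own isotype, removing at least as many eosinophils while leaving neutrophils alone. Unchanged mucus in that arm would point to neutrophils. Reduced mucus would leave their role unsettled and send me to try 1A8 in eosinophil-deficient mice.

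For now, my summary says only that anti-Ly6G treatment reduced mucus staining.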